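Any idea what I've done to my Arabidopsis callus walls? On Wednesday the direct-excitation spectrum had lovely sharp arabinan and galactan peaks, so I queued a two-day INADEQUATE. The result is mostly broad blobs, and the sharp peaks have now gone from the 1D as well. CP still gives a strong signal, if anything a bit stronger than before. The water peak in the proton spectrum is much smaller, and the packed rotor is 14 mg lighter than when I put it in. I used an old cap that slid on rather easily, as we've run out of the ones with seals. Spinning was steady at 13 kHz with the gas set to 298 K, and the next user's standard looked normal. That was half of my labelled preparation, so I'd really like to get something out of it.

Your sample has almost certainly dried out through the loose cap. The missing 14 mg is water, and without it the arabinan and galactan stiffen, so they broaden and cross-polarise better. This is usually largely reversible.

1. Open the rotor and add about 14 µL of water in small portions, leaving the walls in place. Spin each portion in briefly in a benchtop centrifuge until you regain the original mass.
2. Cap it and leave it overnight at 4 °C.
3. Borrow a sealing cap, or fit a tight one over a silicone plug or snug PTFE spacer. Retire the old cap, which could cause a crash.
4. Repeat Wednesday's proton and direct-excitation spectra with identical settings. If the sharp peaks return, spin for two hours and reweigh to check the seal.
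5. Rerun the INADEQUATE in blocks of a few hours, with a proton spectrum between them, and sum the good ones. Set the gas to about 278 K, since spinning warms the sample.

If the peaks stay broad, unpack the walls, soak them overnight in a little water, and repack without discarding liquid, which may contain labelled pectin. Drying can permanently alter polymer packing, so use this half for assignments and the untouched half for dynamics or water contacts.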